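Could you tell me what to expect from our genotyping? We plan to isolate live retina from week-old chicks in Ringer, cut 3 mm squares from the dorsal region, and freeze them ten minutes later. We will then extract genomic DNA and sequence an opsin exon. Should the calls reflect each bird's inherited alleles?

Your tissue will be alive when handled, so it has time to change before you capture it. That matters in ribosome proximity assays, where harsh stalling drugs can reduce the association they were meant to preserve, probably by provoking translational arrest. In chick retina, corners tend to set off spreading depression, a wave that suppresses light responses. For recordings, you would want a rounded piece that had never folded.

Your squares may well have such waves. To mislead you, though, a wave must alter what you measure, and depolarisation cannot rewrite inherited sequence. Expect the calls to reflect each bird's alleles, and cut, freeze and extract the squares as planned.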